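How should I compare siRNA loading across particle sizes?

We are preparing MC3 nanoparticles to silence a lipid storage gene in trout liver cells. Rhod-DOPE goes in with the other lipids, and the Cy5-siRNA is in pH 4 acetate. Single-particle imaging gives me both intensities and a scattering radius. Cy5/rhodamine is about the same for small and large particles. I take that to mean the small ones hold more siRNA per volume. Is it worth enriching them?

That ratio gives you no reason to enrich them. Your reading requires rhodamine to measure surface area, but premixed Rhod-DOPE can scale with volume. The likely reason is that MC3 is positively charged in your acetate buffer and traps the negatively charged dye along with the RNA. Dividing one volume signal by another gives a constant, so all your sizes may be equally well loaded.

To find out, remove the Cy5-negative spots, correct for field decay if you use TIRF, and regress the log of each intensity on log scattering radius. If both slopes are near 3, siRNA concentration is independent of size. If both are near 2, your interpretation holds. You need the independent radii here, because either case gives a flat ratio. Be wary of a slight fall in Cy5/r³ with radius, since sizing noise alone creates one.

The expectation comes from mRNA particles and the charge mechanism is unproven, so make an siRNA control with fluorescent PEG-lipid. Its dye slope should be near 2, and with uniform loading its cargo/dye ratio should double as radius doubles.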